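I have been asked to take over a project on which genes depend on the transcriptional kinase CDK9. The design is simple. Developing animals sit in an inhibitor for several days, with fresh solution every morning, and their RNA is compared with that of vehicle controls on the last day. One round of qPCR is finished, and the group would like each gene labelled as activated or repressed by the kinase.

Those labels assume that the kinase was still inhibited at harvest, which fresh drug cannot guarantee. In zebrafish kept in flavopiridol, phosphorylation of RNA polymerase II Ser2 can fall and then recover by 96 hours post fertilisation, while Cdk9 protein rises and gata4 goes from reduced to elevated. I could get my labels backwards.

What I need most is RNA and protein from the first few hours, followed by samples at intervals through harvest. I will blot for phospho-Ser2, total polymerase II, Cdk9 and a loading control, then divide normalised phospho-Ser2 in treated animals by that in same-age controls. A ratio returning towards one suggests adaptation.

Each label should come from the earliest RNA taken while that ratio is clearly below one. A low ratio at harvest is insufficient, because in human cancer cells given other CDK inhibitors, a transcript can rebound within a day despite suppressed phosphorylation.

The evidence on timing is thin, so I must establish ours. I will also check the directions with a knockdown, measuring how much protein it removes.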